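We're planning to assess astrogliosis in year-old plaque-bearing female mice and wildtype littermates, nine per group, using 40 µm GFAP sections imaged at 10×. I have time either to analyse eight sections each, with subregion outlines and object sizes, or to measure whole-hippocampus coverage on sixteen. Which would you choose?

Your second option blends tissue near lesions with tissue far from them. A confined effect fades in such a blend, however precisely you measure it. Skull repair shows this: a scan of total bone can miss a deficit restricted to certain surfaces.

For you, astrocytes clustered at plaques carry the increase, while the others may actually lose GFAP. Overall coverage can then drop below wildtype, falsely suggesting no gliosis. Other labs' results are mixed, so check the direction in your line.

Choose eight sections. Measure total coverage at one threshold, then clustered coverage from the same mask, keeping objects of at least 1400 µm² once pilot overlays support that cutoff. Report both for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, since they may move oppositely.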